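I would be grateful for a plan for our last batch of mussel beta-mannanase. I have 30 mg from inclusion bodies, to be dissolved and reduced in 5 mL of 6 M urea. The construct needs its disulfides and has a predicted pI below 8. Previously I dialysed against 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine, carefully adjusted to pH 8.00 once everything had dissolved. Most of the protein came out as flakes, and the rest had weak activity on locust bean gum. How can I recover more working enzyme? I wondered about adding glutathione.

I would first test leaving out that careful adjustment. Assuming your arginine is the free base, it carries this buffer to approximately pH 10–10.5. The high pH can be one reason the additive works, possibly because the chains repel each other more and exchange disulfides more quickly. At 8.00 you may have lost that help. The evidence is only qualitative and narrow, so spend a few milligrams checking before you commit the rest. If your enzyme is known to be alkali-sensitive, do not take this route.

**Start with the buffers, which matter most.** Make the phosphate and NaCl at pH 8.0, and afterwards add arginine free base at 8.71 g/L. Check the label, because the hydrochloride will not shift the pH upwards. Chill the solution, write down its pH and keep one share exactly as it is. Use HCl to make pH 9 and pH 8 versions from the remainder. A fourth bath of carbonate without arginine, matched to the highest pH, is worthwhile if you can afford the protein.

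**On the first day, dilute and dialyse.** Using fresh urea, prepare 0.5 mL of reduced protein at 6 mg/mL. While stirring on ice, drip in 0.5 mL of buffer with 2 M urea, then 1 mL and 2 mL with 1 M urea. End with 2 mL of urea-free buffer containing 0.2 M arginine. Divide the resulting 6 mL, now at 0.5 mg/mL, among small bags in individual cold baths for about 16 hours.

**On the second day, replace the baths and measure.** Allow another 6–12 hours but no longer, as alkali encourages deamidation, carbamylation and disulfide damage. Check scattering at 340 nm, supernatant protein, oligomers on a non-reducing gel and specific activity at one assay pH. Multiply specific activity by soluble milligrams, and refold the remainder in the condition giving the most units.

Try the storage buffer on a folded aliquot before exchanging everything. Keep glutathione for a separate test, since an early gain can give way to continuing precipitation.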